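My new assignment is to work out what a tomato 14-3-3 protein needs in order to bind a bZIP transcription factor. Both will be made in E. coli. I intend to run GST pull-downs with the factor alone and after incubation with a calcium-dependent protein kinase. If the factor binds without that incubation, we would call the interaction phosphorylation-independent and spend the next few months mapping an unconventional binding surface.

Those months would rest on my factor being free of phosphate, which I haven't shown. The ubiquitin ligase SINA2 has no kinase domain, yet it purifies from E. coli with Ser/Thr phosphate that supports its activity. That phosphate may come from bacterial kinases or from nonenzymatic transfer by a reactive metabolite. My factor could arrive modified too, and ordinary phosphate-dependent binding would then look unconventional.

So I need to compare three states. I'll keep one aliquot as purified. A second gets lambda phosphatase for two hours at 30 °C, beside an enzyme-free mock. Once the phosphatase is removed, part of that aliquot gets kinase and ATP, with inactive kinase as a control. I'll blot equal amounts for phospho-Ser/Thr and the tag, and use each in the pull-down.

If signal and binding fade with phosphatase and return with kinase, I'll mutate candidate sites before calling phosphate essential. I'll start on the unconventional surface only if binding survives in protein that I have confirmed is dephosphorylated.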